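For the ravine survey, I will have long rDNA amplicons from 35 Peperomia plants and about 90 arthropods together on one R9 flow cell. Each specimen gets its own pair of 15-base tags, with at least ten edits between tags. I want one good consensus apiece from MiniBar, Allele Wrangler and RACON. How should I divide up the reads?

Each read comes from one molecule passing through a pore, so its tags are as error-prone as its insert. Tolerating four edits would roughly triple my yield, but it would mix specimens and push mean plant consensus error from about 0.2% to 2%. I will therefore require both tags within two edits each. I need at least 30 filtered reads per specimen and will budget for 100 or more, subsampling against references to see where accuracy plateaus. Any specimen that comes up short will get more sequencing.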